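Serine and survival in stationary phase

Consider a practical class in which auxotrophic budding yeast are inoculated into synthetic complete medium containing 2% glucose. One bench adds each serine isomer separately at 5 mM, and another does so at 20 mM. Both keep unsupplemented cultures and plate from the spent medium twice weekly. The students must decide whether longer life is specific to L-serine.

Specificity must be judged separately at each concentration. Subtract the unsupplemented mean lifespan from that for each isomer, then compare the isomers, attaching confidence intervals throughout. At 5 mM, expect only L-serine to help. At 20 mM, expect both to help, with L-serine ahead. Assuming that D-serine does nothing because it cannot meet the cell's serine requirement overlooks other, still unidentified, activity. Likewise, the first bench's result cannot validate the second bench's control. This pattern has a narrow evidence base, so repeat the dose comparison whenever the strain or medium changes.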